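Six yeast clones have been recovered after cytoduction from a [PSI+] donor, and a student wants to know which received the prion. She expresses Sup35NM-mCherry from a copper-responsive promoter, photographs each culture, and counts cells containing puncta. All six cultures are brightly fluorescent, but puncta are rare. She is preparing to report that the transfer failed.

Reporting failure could discard clones that did receive the prion. To see why, consider where the light comes from.

A cell's fluorescence is the sum of aggregated fusion, A, soluble intact fusion, S, and fluorescent fragments unable to aggregate, F. The share of light in aggregates is therefore A / (A + S + F).

The usual inference assumes that F is small. Existing prion aggregates then recruit S into A and stand out, so their absence implies [psi-]. Cleavage, however, both removes material that could enter A and adds to F. The share can become too small to see while the cell remains bright. This probably explains why [PSI+] strains usually look diffuse with mCherry, although the mechanism is unproven. Dark fragments add nothing to F, which is apparently why TagRFP-T reveals foci despite being degraded too.

A negative is thus informative only if the construct demonstrably makes A visible. The procedure follows from that requirement.

1. Treat the six clones as unclassified and introduce Sup35NM-GFP or Sup35NM-TagRFP-T.
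2. Give the [PSI+] donor and a [psi-][pin-] strain the same construct. Induce all cultures with 50 µM copper sulfate just long enough for clear donor puncta. A diffuse donor invalidates the negatives.
3. Calculate the fraction of cells with puncta and compare it with both controls. Count rings and rods separately, because they suggest new assembly in [psi-][PIN+] cells.
4. Verify each assignment by semi-denaturing agarose electrophoresis for SDS-resistant Sup35.

To examine F directly, break both controls, expressing each fusion, with glass beads under non-denaturing conditions. Add SDS buffer at room temperature to preserve fluorescence, run SDS-PAGE, and scan the entire gel. A stays in the wells, while S and F migrate. Fainter wells and stronger fragment bands with mCherry than with GFP in the donor support the explanation. A western blot cannot substitute, because it does not show which fragments emit light.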